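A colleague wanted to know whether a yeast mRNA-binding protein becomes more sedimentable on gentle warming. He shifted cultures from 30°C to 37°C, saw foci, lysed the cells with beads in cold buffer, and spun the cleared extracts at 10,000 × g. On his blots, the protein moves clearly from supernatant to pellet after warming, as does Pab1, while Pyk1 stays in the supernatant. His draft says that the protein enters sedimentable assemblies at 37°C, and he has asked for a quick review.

The sentence is supported, and the preparation can stay as it is.

The thing to check in a mild-heat experiment is whether a conclusion rests on a protein's absence from the pellet. Associations formed at 37°C can fall apart during lysis, even when Pab1 stays sedimentable, and a recruited protein then looks unrecruited. Visible foci without pellet enrichment would therefore call for a parallel sample treated before lysis with 1% formaldehyde for an hour on ice and quenched with 0.1 M glycine.

Here the protein of interest is itself enriched in the native pellet. Its association has evidently survived the procedure, so there is no missing signal for crosslinking to rescue. Soluble Pyk1 also argues against carryover of intact cells.

He should finish in the ordinary way, reporting the pellet-to-supernatant ratio for each warmed culture beside that of its unstressed control. He should also keep the phrase "sedimentable assemblies". A spin cannot tell stress granules from P-bodies or other structures, and naming the compartment would take colocalization at 37°C.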